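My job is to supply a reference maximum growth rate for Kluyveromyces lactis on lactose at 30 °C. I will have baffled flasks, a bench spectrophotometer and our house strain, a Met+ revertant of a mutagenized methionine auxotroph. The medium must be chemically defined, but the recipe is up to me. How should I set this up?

I would be letting one much-handled stock speak for a species. Stocks accumulate burdens unrelated to why we keep them, and those get read as results. A control fly stock can die early, probably from an unnoticed virus, and so make an ordinary mutant seem long-lived.

My unchecked assumption is methionine synthesis. Met+ means that colonies form without methionine, at whatever speed. If reversion only partly restored the pathway, I would report too low a rate and blame lactose. That is just a suspicion here, but it happens in Pichia X-33. Though sold as wild type, it has a defective His4 and over 70 other mutations from its parent GS115.

For X-33, the answer is histidine in both preculture and culture, and the ancestor Y-11430 for a wild-type value. I will likewise obtain an unmutagenized K. lactis for the reference figure. Beside it I will grow our revertant with no methionine, a standard dose and double that, with matching precultures. I will fit hourly ln(OD) readings and accept a dose only when doubling it adds no speed.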